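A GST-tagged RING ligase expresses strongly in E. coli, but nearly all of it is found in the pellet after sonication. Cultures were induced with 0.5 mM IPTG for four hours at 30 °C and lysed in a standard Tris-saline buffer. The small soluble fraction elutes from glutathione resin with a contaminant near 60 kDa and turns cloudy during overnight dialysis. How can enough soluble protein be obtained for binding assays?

Your best bet is slower expression with added zinc. The protein is probably misfolding, and the 60 kDa contaminant is likely GroEL bound to it. I would make these changes together:

- Grow to an OD600 of about 0.6, cool the culture, and induce with 0.1 mM IPTG overnight at 16 to 18 °C. Add 100 µM ZnCl2 at induction, since a RING needs two zinc ions to fold.
- Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol, 0.5 mM TCEP and 10 µM ZnCl2, adjusting the pH if it is within a unit of the pI. Avoid EDTA, including in inhibitor tablets, and sonicate in short bursts on ice.
- Wash the resin with buffer containing 5 mM ATP, 10 mM MgCl2 and 50 mM KCl to release GroEL. Check the elution buffer's pH after adding glutathione, which acidifies it.
- Replace dialysis with same-day gel filtration or desalting, keeping the salt, glycerol and reductant. The cloudiness could reflect low salt, oxidation or zinc loss. Snap-freeze small aliquots at around 1 mg/mL or less.

Test 50 mL cultures first, comparing total, soluble and bead-bound fractions. Even a modest soluble yield is worth scaling up, because pulldowns need only a few micrograms each. For those, you can leave the protein on the beads and use it fresh, with GST alone as the control.

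If it remains insoluble or GroEL stays bound, the construct is the likely problem. Switch to MBP or His-SUMO and try two or three boundaries guided by AlphaFold, keeping the region your partner binds. That usually means the RING and its flanking helices for an E2, but another domain for a substrate. These tags are also better for affinity measurements, since GST dimerizes. Check that the protein elutes clear of the void volume before trusting binding data.

If you need the full-length ligase and MBP fails, move to insect cells before attempting refolding.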